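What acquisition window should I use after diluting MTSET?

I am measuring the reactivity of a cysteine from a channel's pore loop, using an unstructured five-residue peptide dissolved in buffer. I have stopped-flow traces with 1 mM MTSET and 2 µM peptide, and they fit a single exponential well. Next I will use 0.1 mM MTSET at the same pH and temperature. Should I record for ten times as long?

Best answer: Yes. Proportional scaling can fail in an intact channel, where bound reagent may have to wait for a slow rearrangement that uncovers the cysteine. Your short, unstructured peptide has no pore or fold to hide its thiol, so ordinary bimolecular kinetics apply.

Calculate k = 1/(τC) from your existing traces, and expect τ to be ten times longer at 0.1 mM. MTSET will still be in fiftyfold excess, so a single exponential remains appropriate. Make the reagent fresh and record for about five of the new time constants.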